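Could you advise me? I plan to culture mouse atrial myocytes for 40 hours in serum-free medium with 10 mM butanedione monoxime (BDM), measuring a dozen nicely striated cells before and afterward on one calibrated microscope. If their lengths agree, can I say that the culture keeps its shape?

Scale error needn't trouble you, given the calibration. However, your measurements may represent different portions of the whole, and that difference enters the result. Blood-separating strips illustrate this: cutting nearer the red cells raises protein recovery, for unexplained reasons, with no change in the blood. Choosing striated cells could likewise steer you toward the best remnant and conceal shrinkage, so you couldn't make that claim.

Mouse sinoatrial cells in BDM can shorten and round up like untreated ones, although a few look fresh. Their length and spindle fraction survive in 20 µM (S)-nitro-blebbistatin, whereas about 6.5 µM blebbistatin loses some spindles. Reports conflict, and atrial cells may differ. Compare these with untreated medium in three split isolations, scoring length and the elongated fraction of all cells in random fields at both times.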